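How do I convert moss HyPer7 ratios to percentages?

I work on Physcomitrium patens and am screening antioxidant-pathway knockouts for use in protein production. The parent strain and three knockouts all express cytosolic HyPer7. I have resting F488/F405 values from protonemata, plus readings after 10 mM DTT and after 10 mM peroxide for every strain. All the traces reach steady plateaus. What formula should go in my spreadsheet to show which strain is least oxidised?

The usual approach sets each strain's DTT plateau to zero, but a plateau need not be a minimum. In plants with disturbed redox balance, DTT can oxidise HyPer7. An affected knockout would look deceptively reduced and could win your screen. This behaviour is known from Nicotiana leaves, so you need to test it in moss.

Read every strain three minutes after 10 mM DTT or plain medium. If DTT does not give the lower ratio, drop that endpoint. For an independent floor, express cytosolic ascorbate peroxidase and verify it against the same strain without the enzyme. Keep DTT away from those cultures, as it can push their ratio up. Use whichever treatment alone reproducibly gives the greatest fall.

Your formula is 100 × (R − Rmin)/(Rmax − Rmin). Take Rmax from enzyme-free controls after three minutes in peroxide, checking saturation across 0.1–10 mM.

If any knockout has no usable floor, apply the parent's endpoints to everyone and label the scale wild-type-referenced. If maxima differ, just normalise to parental mock. Confirm that your winner also has low raw ratios.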